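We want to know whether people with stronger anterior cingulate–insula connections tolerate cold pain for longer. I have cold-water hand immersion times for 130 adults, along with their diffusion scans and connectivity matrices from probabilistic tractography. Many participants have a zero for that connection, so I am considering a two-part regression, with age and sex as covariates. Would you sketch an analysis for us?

Anterior–posterior bundles dominate orientation distributions in deep frontal white matter, so sideways cingulate–insula fibers often go undetected. Your zeros may be tracking failures, which regression cannot repair. Confirm that dominance, then align voxels and orientations across participants. Within the crossing region, divide each direction's native-space amplitude by its across-participant standard deviation at that voxel, boosting weak, consistent orientations. Retrack with unchanged settings, checking that gains concentrate in the insula and ventrolateral prefrontal cortex. Then model pain tolerance using both original and corrected densities, because this correction has little validation and none with multi-tissue deconvolution.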